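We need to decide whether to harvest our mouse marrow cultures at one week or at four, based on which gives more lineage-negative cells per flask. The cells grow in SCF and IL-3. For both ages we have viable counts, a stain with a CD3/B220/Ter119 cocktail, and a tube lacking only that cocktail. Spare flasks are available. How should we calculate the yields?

Yield equals viable count times lineage-negative fraction, so gating errors carry straight through. Measured brightness combines autofluorescence, spillover, specific binding and nonspecific binding. Omitting the cocktail captures only the first two. By four weeks, mast cells dominate and bind antibodies nonspecifically, so that gate loses roughly their fraction times the share crossing it.

Therefore restain both ages, adding heparin alongside Fc block. Gate above the dim population in an identically treated full panel with matched isotypes replacing the lineage antibodies. Then multiply, reporting FcεRIα-positive and FcεRIα-negative yields separately, since mast cells are not progenitors.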